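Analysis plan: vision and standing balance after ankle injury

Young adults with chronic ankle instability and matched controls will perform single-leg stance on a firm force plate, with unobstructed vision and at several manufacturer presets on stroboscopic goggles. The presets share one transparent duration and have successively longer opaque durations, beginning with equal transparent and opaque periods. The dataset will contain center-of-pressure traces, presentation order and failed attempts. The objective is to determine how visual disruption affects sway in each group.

Preset will be modeled as an unordered factor. Lengthening the opaque period increases occlusion while lowering flicker frequency, so preset number cannot be assumed to measure disruption. Each preset will be reported by its occluded fraction, opaque/(transparent + opaque), and its frequency, 1/(transparent + opaque), using seconds.

We anticipate a marked but similar elevation across presets in controls. In ankle instability, we anticipate that slower presets will produce no greater elevation than the fastest, where the group difference may peak. This second prediction rests on limited evidence, and all tests will be two-sided.

The primary outcome will be percent change in total velocity, defined as 100 × (preset − unobstructed) / unobstructed. Presentation will be counterbalanced. A mixed model will include group, preset, their interaction and presentation position, with participant as a random effect. The interaction will be examined before presets are pooled, since averaging could conceal a difference confined to one.

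Raw velocities and failed attempts will be tabulated by group and preset. Presets will be ranked by difficulty only where within-group contrasts support a ranking.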